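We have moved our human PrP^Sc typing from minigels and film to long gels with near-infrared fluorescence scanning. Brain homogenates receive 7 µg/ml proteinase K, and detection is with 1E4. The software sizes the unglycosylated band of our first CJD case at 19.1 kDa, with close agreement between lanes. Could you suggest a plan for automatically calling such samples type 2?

Change the digestion before automating anything. At 7 µg/ml, 1E4 can reveal a 19 kDa fragment in type 1 brain or in protease-sensitive abnormal PrP, so even perfect sizing establishes no type.

Titrate proteinase K from 0 to 100 µg/ml, including reference brains. Permit calls only above 25 µg/ml, typically at 50 or more, where the type 1 reference measures 21 kDa, type 2 measures 19 kDa and non-CJD tissue gives nothing. Label your case type 2 only if its band persists there and 3F4 confirms it.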